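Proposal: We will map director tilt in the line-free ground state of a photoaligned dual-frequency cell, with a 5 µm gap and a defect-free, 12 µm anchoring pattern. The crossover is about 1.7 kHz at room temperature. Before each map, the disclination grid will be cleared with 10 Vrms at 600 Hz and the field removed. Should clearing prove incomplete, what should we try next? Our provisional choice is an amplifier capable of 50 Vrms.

Review: Both the method and its fallback push in the same way, by aligning the bulk more firmly. Escape from a metastable state depends on getting over its particular barrier, and a harder push need not accomplish that. The old arrangement probably persists in some form and spreads again once released.

For this grid, low-frequency drive is inconsistent across roughly 8 to 20 Vrms, with lines partly returning at zero field. There is no good reason to count on 50 Vrms, which would also give about 25 times the dielectric heating. The applicants risk buying an amplifier and still mapping a mixed texture. Very long holds haven't been ruled out, but aren't an established cure.

The next thing to change is the frequency program, and I would do so from the outset. Begin at 5 kHz and descend to 1 kHz at a fixed 8 Vrms, taking tens of seconds. Passing through the crossover provokes strong director fluctuations that destabilize the lines. Keep the range wide, because warming raises the crossover. Finish by holding at 600 Hz until the cell is mostly upright and line-free, and then switch off. Only if lines survive should they slow the sweep or modestly raise its voltage.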